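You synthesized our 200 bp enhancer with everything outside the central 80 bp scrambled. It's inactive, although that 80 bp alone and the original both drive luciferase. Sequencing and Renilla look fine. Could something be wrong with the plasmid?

The plasmid is probably fine, and I'd suspect the scrambled sequence first. Deleting and scrambling flanks are different tests, so the 80 bp can work alone yet need its native flanks in the full element.

- Scrambling may have created a repressor site, possibly across a junction. Scan against JASPAR for motifs absent from the original, and make two independent scrambles screened the same way.
- Spacing may matter. If the 80 bp alone was cloned directly beside the promoter, it now sits about 60 bp farther away, where it may need help from its native flanks. If so, moving it back should restore activity.
- A poor prep is less likely, although Renilla on a separate plasmid wouldn't exclude it. Check the concentration, run some uncut on a gel, and prepare it again if it looks off. If only the insert was sequenced, sequence the whole plasmid.

Test the new scrambles alongside the original, the 80 bp alone and the inactive construct. If they work, the first scramble was the culprit and you can use either replacement. If all are dark, an accidental repressor is unlikely, and the native flanks are probably needed at that spacing. Delete and scramble each flank separately, starting on the promoter side, and keep the native sequence wherever it's needed.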